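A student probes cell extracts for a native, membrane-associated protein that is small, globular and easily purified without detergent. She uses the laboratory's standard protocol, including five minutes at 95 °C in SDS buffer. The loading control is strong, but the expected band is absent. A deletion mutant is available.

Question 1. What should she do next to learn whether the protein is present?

She should compare unheated and boiled portions on one blot. After cold lysis with protease inhibitors, she adds reducing sample buffer, leaves half at room temperature for 10–15 minutes and heats half as before.

Question 2. Why are solubility and the loading control not reassuring?

Boiling can erase even a soluble membrane-associated protein's signal while sparing the control. Evidence is limited, so each target needs testing.

Question 3. What would show that heating misled her?

She would see a band in the unheated portion that is missing from both the boiled portion and the unheated deletion extract.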